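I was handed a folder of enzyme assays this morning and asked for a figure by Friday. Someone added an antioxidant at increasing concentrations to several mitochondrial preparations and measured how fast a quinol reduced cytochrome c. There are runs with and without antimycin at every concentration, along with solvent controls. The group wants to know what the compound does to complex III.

Normally I would subtract the antimycin runs and graph what remains, but that assumes the background is equally fast whether or not the enzyme is turning over. An antioxidant may pass electrons to cytochrome c itself and compete for substrates. If it lifts only the blocked rate, I will draw a convincing inhibition curve without having shown inhibition. Matching the concentrations does not protect me.

So my figure needs three curves on one absolute scale: total, insensitive and their difference. For each, I'll take the change from that preparation's solvent control and put a confidence interval on it across preparations.

Which curve moved? If the total dropped over a flat background, I can argue for inhibition. If the background climbed under a flat total, I'll write that nonspecific electron transfer may explain the loss. I need a tight interval to say "flat," and I could find both effects.

I can't predict a troublesome dose, since the evidence is sparse. Should the background climb, I'll request mitochondria-free runs with the substrates separately and together, plus respirometry in case real inhibition is hidden underneath.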